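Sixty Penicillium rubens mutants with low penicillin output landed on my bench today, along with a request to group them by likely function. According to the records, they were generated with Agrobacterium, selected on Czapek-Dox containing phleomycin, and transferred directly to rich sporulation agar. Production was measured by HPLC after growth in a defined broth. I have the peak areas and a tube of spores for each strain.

I nearly excluded auxotrophy because of the Czapek-Dox. But those plates also carried bacteria and untransformed mycelium, which could conceivably have fed deficient mutants. Almost every such survivor would fail in defined broth, making them far commoner in my sixty than in the library. That category stays open. First I need single-spore cultures without bacteria. Then I will plate matched doses of washed spores, each strain alone, on rich and minimal media, with parental controls. For strains needing rich medium, I will check whether a specific nutrient restores growth and penicillin together.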